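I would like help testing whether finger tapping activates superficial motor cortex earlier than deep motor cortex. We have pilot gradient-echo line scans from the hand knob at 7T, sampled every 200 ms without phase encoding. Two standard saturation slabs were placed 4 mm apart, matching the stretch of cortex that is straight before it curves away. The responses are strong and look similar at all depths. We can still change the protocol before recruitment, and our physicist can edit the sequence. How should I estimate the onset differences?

Before fitting onsets, establish which tissue contributes to each depth. A slab's transition width scales roughly as its thickness divided by the pulse's time-bandwidth product. Thick standard slabs can therefore leave a line several times wider than their gap. Where the cortex curves, this mixes layers and could make their timing look alike. The pilot line data cannot separate those contributions.

1. Image the present line with phase encoding on and functional timing, and add an unsaturated reference. Average about ten cross-line profiles. Measure full width at half maximum (FWHM), retained centre signal and leakage, meaning outside signal divided by total signal. Calculate leakage against your 4 mm target as well as the FWHM, which flatters broad lines.

2. Starting at +4 or +5 mm, reduce the gap G and repeat those measurements. Slabs of thickness T belong at ±(T + G)/2. Some systems need negative gaps, but enter overlap only while sufficient centre signal survives. Expect a usable width of about 6–9 mm, with heavy signal loss if you force 4 mm.

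3. For your small target, plan on four custom Shinnar–Le Roux bands. Put two sharp 15 mm bands 3 mm apart, using time-bandwidth product 19, 7.8 ms duration and a 110° flip angle. Cover the remaining tissue with two 120 mm bands, using 2.7, 3.8 ms and 120°, with their soft edges away from the line. This can reach about 4 mm.

4. Apply root flipping to reduce peak RF power, and lengthen TR to about 250 ms because SAR becomes limiting near 200 ms.

5. Confirm width, centring and residual fat every session. Check temporal SNR too, since a cleaner line does not establish better functional sensitivity.

Then average trials by depth in the new data, fit the same onset model at each depth, and estimate the superficial-minus-deep difference within each participant. Report the measured line width beside it.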